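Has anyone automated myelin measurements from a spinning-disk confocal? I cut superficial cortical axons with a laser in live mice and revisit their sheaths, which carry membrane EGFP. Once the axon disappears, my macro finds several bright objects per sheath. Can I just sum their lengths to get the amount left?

**Best answer:** That sum probably runs low. Those objects may still be joined by thin membrane too faint for your confocal. Switch to two-photon imaging at 920 nm for every time point, with detection optimized on sheaths whose axons are gone. Measure along the faint links too, omitting only lost ends and empty gaps above about 1.5 µm, then divide by starting length. The evidence is qualitative, so test your rig by viewing the same damaged and intact sheaths both ways in one session. Look for extra two-photon length in damaged ones only.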